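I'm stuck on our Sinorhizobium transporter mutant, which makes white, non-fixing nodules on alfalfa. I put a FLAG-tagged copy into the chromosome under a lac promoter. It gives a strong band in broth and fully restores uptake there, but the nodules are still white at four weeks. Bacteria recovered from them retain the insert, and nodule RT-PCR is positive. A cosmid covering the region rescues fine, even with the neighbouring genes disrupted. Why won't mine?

The lac promoter is the likeliest culprit. It works in broth, but can be weak in bacteroids, where your transporter may be needed at high levels or in a particular zone. Whole-nodule RT-PCR can be positive from a little transcript, or from undifferentiated bacteria in infection threads. The cosmid supplies native regulation, and its rescue with the neighbours disrupted argues against polarity or a second mutation.

Next comes the FLAG tag. Uptake in broth shows that the tagged protein works there, but it could be less stable in bacteroids or disrupt an interaction needed only in the nodule. The third possibility is dosage, since the cosmid is present in several copies and your insert in one. It's also worth checking the annotated start codon, in case your clone lacks a piece that the cosmid supplies.

I'd build native-promoter versions with and without FLAG, plus an untagged lac version, all at the same chromosomal site. Take the whole upstream intergenic region, usually 300 to 500 bp, and keep the native ribosome binding site. If the gene lies within an operon, use the promoter ahead of the first gene. Inoculate ten to fifteen plants per strain on nitrogen-free medium, alongside wild type, mutant, cosmid and uninoculated controls. Score colour at three to four weeks, backed by acetylene reduction or shoot dry weight at five to six.

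If both native versions rescue, it was the promoter, and if only untagged versions do, it was the tag. While you clone, blot bacteroids from your existing nodules for FLAG beside equal protein from broth cells. A faint band would support poor expression or stability, though white nodules senesce early, so pick young ones. Warm the samples at 37°C instead of boiling them, as transporters often aggregate.

Should none rescue, put the untagged native fragment on a stable, low-copy RK2-based plasmid to test dosage. If that fails too, subclone the cosmid down to the smallest rescuing piece, which should expose any missing regulatory element or unannotated gene.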